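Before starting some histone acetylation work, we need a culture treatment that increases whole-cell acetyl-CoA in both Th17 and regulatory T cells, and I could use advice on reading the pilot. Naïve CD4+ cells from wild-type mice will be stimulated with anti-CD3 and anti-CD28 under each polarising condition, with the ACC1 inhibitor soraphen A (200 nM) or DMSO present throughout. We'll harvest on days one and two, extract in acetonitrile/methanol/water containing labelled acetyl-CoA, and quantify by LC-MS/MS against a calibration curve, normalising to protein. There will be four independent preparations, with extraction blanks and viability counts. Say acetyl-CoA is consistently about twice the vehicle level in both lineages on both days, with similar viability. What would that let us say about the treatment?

If this result later proved misleading, where would I look? The labelled standard corrects for losses and ion suppression after extraction begins, but cannot see acetyl-CoA turnover during harvesting. To fake a doubling, though, vehicle cells would have to lose half their pool selectively, across both lineages, both days and four preparations. With quick, cold, matched handling, I find that unlikely.

I would also check the denominator, because soraphen can restrain cell growth without reducing viability. But protein per cell would need to halve while acetyl-CoA per cell stayed constant, already by day one. Smaller cells generally contain less of both, and their ratio is a reasonable proxy for concentration. Meanwhile, ACC1 consumes acetyl-CoA to make malonyl-CoA, so accumulation is the expected effect of blocking it.

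I would conclude that 200 nM soraphen A roughly doubles whole-cell acetyl-CoA per unit protein under both polarising conditions on days one and two, without an evident viability cost, which makes it a suitable treatment for your purpose. I would describe the cultures as Th17- or Treg-polarising, since they are still differentiating and soraphen can shift their fate. Whether nuclear acetyl-CoA and histone acetylation also rise is for your next experiments to establish.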